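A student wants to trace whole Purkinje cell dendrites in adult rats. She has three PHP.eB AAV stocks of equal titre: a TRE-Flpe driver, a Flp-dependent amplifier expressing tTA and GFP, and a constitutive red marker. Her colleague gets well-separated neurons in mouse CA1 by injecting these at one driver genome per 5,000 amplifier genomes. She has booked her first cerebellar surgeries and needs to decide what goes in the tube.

**1. The recipe comes from CA1, but the target is Purkinje cells. Why does that matter?**

An infected cell lights up only when leaky Flpe recombines an amplifier and starts tTA feedback. Leakiness, promoter activity and genome copy number differ between cell types. Mouse Purkinje cells need about 1:30, roughly 30–300 times more driver than CA1, so the borrowed recipe could leave her sections almost blank.

**2. What should she mix?**

She should combine 3 µl of amplifier, 1 µl of tenfold-diluted driver and 1 µl of twofold-diluted marker, giving 1:30. She should also prepare 1:10 and 1:100, changing only the driver. Diluting everything is risky because activation falls nonlinearly with genomes per cell.

**3. How does she choose among the mixtures?**

Three weeks after replicate injections of about 250 nl, she should count green cells among red Purkinje cells and pick the ratio giving separable arbors just outside the injection centre. The starting value rests on limited mouse evidence, so she should widen the range if none suits rats.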